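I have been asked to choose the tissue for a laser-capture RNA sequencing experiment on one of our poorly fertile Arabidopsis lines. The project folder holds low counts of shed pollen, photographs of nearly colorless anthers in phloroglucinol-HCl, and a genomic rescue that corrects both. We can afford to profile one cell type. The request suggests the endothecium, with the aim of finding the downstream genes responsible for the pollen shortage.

Choosing the endothecium assumes that the pollen is trapped, and nothing in this folder shows that. The dye responds chiefly to coniferaldehyde residues. An anther can lose that color, keep its lignin and split on time, yet yield little because its grains have died. The rescue could be correcting two independent defects. I might spend the whole budget on the wrong cells.

I will first compare three plants per genotype in toluidine blue sections from stages 11 to 13, checking for septum opening at 12, stomium opening at 13 and any loss of grains. Alexander staining of whole anthers will separate purple, filled pollen from green, collapsed remains. Autofluorescence of cleared anthers under matched 405 nm excitation will give me a second view of the lignin.

If pollen sits behind a closed or late-opening stomium, the endothecium is a sensible target. If opening is normal and the grains collapse, I will consider developing pollen or tapetum instead, sampled before the damage appears. I will book the capture session once I know which applies.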